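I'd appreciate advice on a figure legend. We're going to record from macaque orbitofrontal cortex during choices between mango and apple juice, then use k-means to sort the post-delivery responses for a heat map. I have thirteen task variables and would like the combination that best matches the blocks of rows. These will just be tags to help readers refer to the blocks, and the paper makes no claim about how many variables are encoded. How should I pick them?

Each row comes from averaging a neuron's firing by trial type, so it carries a cluster label and, for any subset, a nearest-variable label. Adjusted mutual information (AMI) measures their agreement.

Trouble arises when its peak is read as the number of encoded variables, because here it gives roughly half regression's count and the true figure is unknown. Your tags make no such claim, and the peak is exactly the best match after allowing for chance. Score all subsets, discard two-cluster solutions if you mirrored responses, and tag the blocks with the top scorer.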